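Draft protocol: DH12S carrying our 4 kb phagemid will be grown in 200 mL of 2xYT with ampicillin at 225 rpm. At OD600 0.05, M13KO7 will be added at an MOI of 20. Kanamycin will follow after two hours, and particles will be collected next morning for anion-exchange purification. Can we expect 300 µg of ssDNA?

Comments: The draft gives a large dose to a sparse population and trusts growth to do the rest. A dose can only recruit the cells present, and if their offspring produce less, later growth won't close the gap.

Here you infect a twelfth of the cells available at 0.6, so budget for several-fold less than 300 µg. With this host and helper, yield can be set by the initial infected count, perhaps because production declines as cells divide. Surplus helper doesn't compensate. Experience elsewhere is mixed, hence the first step below.

1. Infect small cultures at 0.05 and 0.6 at equal MOI, and compare digested particles from 1 mL of each on a gel.
2. If the denser infection wins, grow the whole 200 mL to 0.6.
3. Add 3–5 × 10¹¹ pfu, stand for 30 minutes, and shake for 90.
4. Add kanamycin to 75 µg/mL and shake overnight. Avoid dilution, which can eliminate the yield.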